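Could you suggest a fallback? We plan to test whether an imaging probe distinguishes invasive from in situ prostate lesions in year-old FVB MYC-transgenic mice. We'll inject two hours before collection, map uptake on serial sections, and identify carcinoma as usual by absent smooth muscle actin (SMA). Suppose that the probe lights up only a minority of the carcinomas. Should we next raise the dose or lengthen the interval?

Before either, examine your reference standard, which tests only one of the requirements for the thing you want to detect. Whatever meets that requirement and fails the others gets counted too. Microbiologists meet this when they score Pseudomonas colonies as cooperative protein digesters because they clear milk agar: some make that first enzyme but depend on neighbours for a second.

In your mice, cribriform lesions often shed almost all their muscle while still in situ, with basal cells remaining. Your carcinoma list would include them, so a probe that correctly ignored them would seem insensitive.

Stain neighbouring sections for keratin 5 or p63, checking that benign glands stain. Reserve "carcinoma" for infiltrating glands with no basal cells on two levels, then recalculate sensitivity. List apparent microinvasion separately. It buds from cribriform lesions, and its nuclei are blander than those of early intraepithelial neoplasia (PIN), so search those borders even where the cells look unimpressive.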